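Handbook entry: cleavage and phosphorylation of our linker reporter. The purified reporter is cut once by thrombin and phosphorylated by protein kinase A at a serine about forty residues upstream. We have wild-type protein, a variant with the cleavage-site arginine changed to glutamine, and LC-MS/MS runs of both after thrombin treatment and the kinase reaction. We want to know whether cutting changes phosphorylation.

1. Use the glutamine variant as the uncleavable control. Such mutations can mislead when one enzyme both cuts and modifies, probably because it stays trapped at the uncleavable site. Here thrombin cuts and a separate kinase modifies, so docking mutants are unnecessary.
2. Confirm on a gel that only wild type is cut, because residual cleavage would blur the comparison.
3. Divide the phosphopeptide signal by the summed signal of all forms of that peptide, to correct for loading.
4. Compare these fractions across replicates, to distinguish a cleavage effect from scatter.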